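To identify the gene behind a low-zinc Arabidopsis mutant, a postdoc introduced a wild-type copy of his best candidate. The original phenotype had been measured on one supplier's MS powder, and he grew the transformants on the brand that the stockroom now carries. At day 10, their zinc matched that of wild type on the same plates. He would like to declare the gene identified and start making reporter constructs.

The brand of MS changed between phenotype and rescue. Certain powders contain citrate, unlike the standard formulation, and it can lower iron and expose a mutant's zinc deficit. Losing citrate could therefore mimic complementation, although the effect is little studied.

Before building reporters, he should request both formulations and assemble MS from separate salts, with 0, 50 and 100 µM citrate at matched pH. He should grow wild type, untransformed mutant and transformants on all three and on the original brand. Rescue counts only on a medium where the untransformed mutant still runs low.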